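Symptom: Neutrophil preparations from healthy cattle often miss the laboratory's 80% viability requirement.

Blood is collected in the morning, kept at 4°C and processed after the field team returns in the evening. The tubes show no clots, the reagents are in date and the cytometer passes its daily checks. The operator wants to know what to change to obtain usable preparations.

The likely cause is apoptosis during the wait. Cold does not hold neutrophils for a day: expect borderline viability at six hours and mostly failed preparations at twelve. Swapping EDTA for ACD will not help.

Begin isolation within three hours of bleeding the first animal. Subtract packing, travel, handover and spare time from that allowance, and bleed only for as long as remains. Dispatch tubes by courier or isolate on the farm.

This limit is approximate and lightly tested, so confirm the fix by comparing annexin V/propidium iodide staining in paired fresh and transported samples.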